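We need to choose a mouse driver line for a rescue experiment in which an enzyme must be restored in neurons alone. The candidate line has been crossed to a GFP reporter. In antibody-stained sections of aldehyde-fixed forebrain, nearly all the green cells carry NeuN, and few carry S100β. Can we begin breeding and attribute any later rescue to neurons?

First heat spare sections before blocking (0.1 M Tris, pH 8.0, 50 mM glycine, 80°C, 15 minutes), then stain them beside unheated neighbors. The reason follows from how signal forms. Staining roughly equals GFP amount times the fraction accessible to antibody. Fixation probably lowers that fraction, leaving bright neurons above threshold but expressing astrocytes below it. A broad driver then looks neuronal. Heating cannot create GFP, so if the positive share of S100β cells rises under identical imaging, with heated reporter-negative tissue blank, the driver is unsuitable. Support is only qualitative, so check before breeding.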